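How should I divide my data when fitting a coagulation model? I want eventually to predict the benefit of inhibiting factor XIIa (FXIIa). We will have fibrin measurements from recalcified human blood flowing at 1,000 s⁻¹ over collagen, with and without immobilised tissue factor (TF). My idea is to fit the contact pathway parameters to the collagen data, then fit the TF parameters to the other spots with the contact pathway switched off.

That fit would risk crediting TF with fibrin that depends on FXIIa, and then underpredicting what your inhibitor does. In such blood, corn trypsin inhibitor (CTI), which blocks FXIIa, cuts absolute fibrin more on collagen/TF than on plain collagen. Plain collagen clots so little that it would also constrain your contact parameters poorly.

Experience is mixed across labs, so establish the pattern in your chamber before fitting. Have about three donors bled into citrate with and without 40 µg/mL CTI. Run both spots for eight minutes, twice per condition, and see whether the extra loss on TF exceeds the disagreement between repeats. Add samples with 1 µM inactivated factor VIIa, with and without CTI, to help separate the two inputs.

Don't hard-code activation of factor XII by TF as a known reaction. It is one possibility, and FXIIa left from sample handling is another.

Unless your check contradicts the pattern, keep both pathways switched on and fit them jointly, with absolute fibrin on collagen/TF as a primary dataset.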